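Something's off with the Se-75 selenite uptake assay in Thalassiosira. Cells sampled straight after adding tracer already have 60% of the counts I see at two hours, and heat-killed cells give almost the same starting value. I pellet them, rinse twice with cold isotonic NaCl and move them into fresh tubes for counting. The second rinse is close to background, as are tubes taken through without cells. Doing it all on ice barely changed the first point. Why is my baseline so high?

Your baseline is most likely selenite adsorbed to the cell surface. It appears immediately, survives heat killing and barely responds to cold, while your controls rule out tube binding and leftover medium. NaCl can leave it behind even when the rinse counts clean, especially if iron oxyhydroxides from the medium coat the frustules, since these bind selenite strongly.

To check, split a time-zero sample and compare three centrifugal washes in cold 0.6 M NaCl and 2.4 mM NaHCO₃ at pH 7.5, with and without 25 mM sodium phosphate, then count the pellets. Phosphate probably competes for surface sites, though the benefit for diatoms at tracer levels is uncertain. Also try five to ten minute washes in cold seawater containing 1 mM unlabelled selenite, or in oxalate-EDTA reagent. Removal by phosphate or selenite indicates exchangeable binding, while extra removal by oxalate points to iron. Adopt whichever works, after checking that cells stay intact and the live minus killed difference at two hours is preserved. If it is iron, also grow cells with less and resuspend them in filtered, iron-free medium before labelling.

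If none helps, the tracer may contain colloidal elemental selenium that pellets with cells. Pass the stock through a 3 kDa ultrafilter or try a fresh lot.

Should the baseline persist, sample live and killed cells at 0, 15, 30, 60 and 120 minutes and take uptake as the difference between slopes. Glutaraldehyde-fixed cells make a useful second control because heating alters binding sites. Gentle filtration onto polycarbonate membranes will also give a sharper time zero than pelleting, but compare baselines before switching. Avoid glass fibre, which can leave more selenite despite washing.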